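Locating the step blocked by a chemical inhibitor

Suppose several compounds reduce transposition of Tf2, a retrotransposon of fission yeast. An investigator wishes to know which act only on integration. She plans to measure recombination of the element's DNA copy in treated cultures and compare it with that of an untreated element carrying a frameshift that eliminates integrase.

Recombinants arise when an element is expressed, copied into cDNA and recombined with matching DNA, so they can form without integration. Their frequency can still depend on how integrase is disabled. In the related Tf1, expressed from plasmids in fission yeast, a frameshift leaves about half and stable, inactive integrase about two-thirds. Whether Tf2 shares this gap is unsettled. If it does, a compound that partly blocks an earlier step could pass her test.

She should compare intact, frameshift and active-site Tf2 using one reporter, at least three independent isolates each, and four days of liquid induction, counting recombinants per viable cell. Both mutants must transpose at background, and the inactive integrase must be normally abundant. Every treatment needs blots for integrase and the structural protein Gag, with losses of twofold or more set aside. Low recombination calls for measuring cDNA.

A student might ask, "What produces the difference, and would another explanation change the procedure?" The likeliest cause is noncatalytic help from integrase, although reporter differences could contribute. The matched comparison serves in either case. Run it, and adopt the active-site baseline if it is reproducibly higher.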